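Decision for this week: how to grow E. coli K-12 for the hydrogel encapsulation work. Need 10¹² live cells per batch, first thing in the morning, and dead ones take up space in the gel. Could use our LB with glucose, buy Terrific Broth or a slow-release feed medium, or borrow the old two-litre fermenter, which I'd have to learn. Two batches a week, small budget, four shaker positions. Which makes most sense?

I'd use Terrific Broth in baffled flasks. A well-aerated overnight culture typically gives around 5 × 10⁹ to 10¹⁰ CFU/ml, so your four positions should supply 10¹² comfortably. It is also cheap to make.

1. Per litre, autoclave 12 g tryptone, 24 g yeast extract and 4 ml glycerol in 900 ml water. Once cool, add 100 ml of separately sterilised phosphate buffer containing 2.31 g monobasic and 12.54 g dibasic potassium phosphate.
2. Grow an LB starter during the day. In late afternoon, dilute it 1:1,000 into four 2 litre baffled flasks containing 250 ml each, or 1 litre flasks containing 150 ml.
3. Shake at 220 to 250 rpm and 30 °C for 14 to 16 hours. The lower temperature shortens the time spent in stationary phase, helping to keep the dead fraction small.
4. Spin at 4,000 g for 15 minutes and wash once. Use saline if your gel is calcium alginate, since phosphate interferes with crosslinking. Expect 10¹² cells to make a wet pellet of roughly 1 to 3 g, and allow for that volume in the gel.

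Do one trial this week, measuring OD, pH and CFU at 12, 15 and 18 hours, with a live/dead stain if you have one. Choose the earliest convenient harvest that gives about twice the cells you need after washing, then use that OD calibration for routine batches. If yield is low, reduce the fill volume first, because oxygen is the usual limit.

LB with glucose tends to acidify overnight, which can cost you viability. If you need a batch before you have the ingredients, a litre of plain LB will probably just cover it. Slow-release feed medium is worth paying for only if Terrific Broth cannot give good viability at your harvest time. I'd learn the fermenter only if you need around ten times more cells, since cleaning and setting it up twice a week would outweigh the benefit at this scale.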